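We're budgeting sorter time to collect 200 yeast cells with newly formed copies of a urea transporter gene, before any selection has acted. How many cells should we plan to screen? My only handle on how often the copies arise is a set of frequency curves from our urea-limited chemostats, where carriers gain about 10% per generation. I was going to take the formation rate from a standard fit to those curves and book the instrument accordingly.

Settle the rate before booking. At that advantage, a well-fitting, size-matched Wright–Fisher model gets fitness right but exaggerates formation around fourfold, so you could collect only a quarter of your target. Its credible interval won't cover that shortfall. Refit using a chemostat simulation with start-up, urea-dependent growth and washout, or calibrate your fit against such simulations with known rates. Then screen about 200/μ cells for one generation's new variants, where μ is the revised rate, plus extra for sorting losses. Run a pilot, since even that rate lacks direct confirmation.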